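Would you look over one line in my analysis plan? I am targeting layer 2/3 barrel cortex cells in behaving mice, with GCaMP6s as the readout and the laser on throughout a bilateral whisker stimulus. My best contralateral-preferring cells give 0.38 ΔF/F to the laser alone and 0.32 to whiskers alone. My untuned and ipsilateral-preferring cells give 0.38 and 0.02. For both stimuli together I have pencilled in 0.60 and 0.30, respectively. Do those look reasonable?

Raise the first figure to 0.70 and keep the second. You have taken 0.1 ΔF/F off both sums, but cells well driven by the whiskers reach about their full sum despite the inhibition that touch recruits. Their prediction is simply 0.38 + 0.32.

The shortfall belongs to the untuned and ipsilateral-preferring cells, for which 0.38 + 0.02 − 0.1 gives your 0.30.

Evidence for its exact size is slim. Mix combined trials with single-stimulus and blank trials early on, and calculate the sum minus the combined response separately for each class.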